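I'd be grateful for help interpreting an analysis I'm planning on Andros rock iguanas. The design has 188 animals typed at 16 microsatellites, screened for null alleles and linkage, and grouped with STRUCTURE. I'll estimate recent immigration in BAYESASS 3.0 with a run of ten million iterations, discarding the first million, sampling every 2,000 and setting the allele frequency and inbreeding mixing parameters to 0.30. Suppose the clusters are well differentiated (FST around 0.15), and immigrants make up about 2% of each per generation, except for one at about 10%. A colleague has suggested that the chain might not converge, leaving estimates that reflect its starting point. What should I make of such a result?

If I imagine these estimates turning out wrong despite clean markers, my first suspect is a chain stuck in one region, since a flat trace can hide that. BAYESASS does this mainly when differentiation is weak or migration is high, and the usual symptom is a nonmigrant fraction pinned near its lower bound of two thirds. Here, FST around 0.15 across 16 microsatellites should make immigrants and their offspring quite recognizable, and nonmigrant fractions of 0.90 to 0.98 are far from that bound. Nine million iterations after burn-in, giving 4,500 samples, should be ample. For the starting point to explain the result, the chain would have to persistently misassign a sizeable group of well-resolved animals, which I find unlikely. Agreement among a few different seeds, with acceptance rates of roughly 20 to 60%, would answer your colleague cheaply.

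Next I wonder about the grouping. If animals were relabeled by their STRUCTURE assignment, first-generation immigrants would be returned to their source population before BAYESASS saw them. That would lower the estimates rather than manufacture a high one, and it is avoided by using the clusters to group sites while keeping each animal with its capture site.

I also ask how much the prior contributes. With perhaps 40 to 60 animals per cluster, it can supply roughly half a percent per source even when no immigrants are found. That makes 2% hard to distinguish from almost none, but it cannot readily produce 10%, which implies several animals with recent immigrant ancestry.

I would take the result at face value: the clusters are largely self-recruiting, and one has received appreciably more immigrants over the last couple of generations. I would report credible intervals, describe the 2% values simply as low, and use the individual ancestry assignments to identify the likely source. Nonconvergence is an unlikely explanation under these conditions.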